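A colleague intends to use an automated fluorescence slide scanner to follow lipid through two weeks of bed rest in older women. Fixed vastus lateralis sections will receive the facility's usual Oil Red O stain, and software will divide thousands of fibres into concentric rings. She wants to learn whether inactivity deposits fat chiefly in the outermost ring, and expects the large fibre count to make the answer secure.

Running the usual stain through a scanner gives plenty of fibres, but averaging cannot remove a dye's influence on where lipid appears. In lean, sedentary young men, Oil Red O puts almost half the signal in the outer 5 µm, whereas BODIPY 493/503 puts a little over a quarter there. After exercise, it can also fail to show a central change that BODIPY detects. Older women, bed rest and this scanner lie outside that setting, so the size of any discrepancy needs checking.

She should make BODIPY the main stain, given its higher droplet detection and better repeatability, and run both dyes on a few serial sections. She should confirm that the scanner resolves droplets, keep each woman's samples on one slide, and scan within a day. With thresholds fixed, she can compute percentage stained area by region and test the region-by-time interaction, comparing the effect with the variation between serial sections (100 × SD / mean).

I recommend approving the plan with that change, and accepting no claim of peripheral deposition from Oil Red O alone.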